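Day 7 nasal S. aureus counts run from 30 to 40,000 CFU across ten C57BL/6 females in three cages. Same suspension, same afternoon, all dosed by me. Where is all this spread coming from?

Most of it is probably ordinary mouse-to-mouse variation. A three-log range at day 7 is common in this model, because many mice are clearing S. aureus by then and small differences in timing produce large differences in counts.

The likeliest contributor you can control is dose retention, since each mouse sneezes out, swallows or inhales a different share. Use about 5 µL per nostril at a consistent depth of anesthesia, and vortex between animals. Next come cage effects, through shared flora and reseeding between cagemates, which you handle by spreading each group over more cages. Recovery also varies, particularly with swabs, so use homogenized nasal tissue with fixed dissection boundaries for endpoints. That 30 may represent only a few colonies, so plate more of the low samples, and confirm that the high counts are S. aureus.

Plot log CFU by cage and by dosing order first. Clustering suggests a cage effect, while a trend suggests the suspension settled or your technique drifted. If one cage stands out and you didn't screen before dosing, compare spa types from several of its colonies with your stock, since mice can arrive carrying their own S. aureus. If neither pattern appears, harvest four or five mice an hour after dosing next time. Tight counts then would point to biological clearance.

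In that case, keep all the animals in the analysis and size the next study from your log-scale SD. If the numbers are unaffordable, try day 3 or a mouse-adapted strain such as JSNZ.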